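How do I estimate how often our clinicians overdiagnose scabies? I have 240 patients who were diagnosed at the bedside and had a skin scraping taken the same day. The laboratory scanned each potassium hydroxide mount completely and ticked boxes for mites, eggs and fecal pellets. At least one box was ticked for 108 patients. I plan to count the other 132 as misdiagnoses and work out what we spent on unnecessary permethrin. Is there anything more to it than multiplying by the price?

Yes, because those 132 are not established misdiagnoses. Scraping chops mites up and hatching leaves broken shells, so a slide can hold evidence that fits none of your boxes. Up to roughly a third of positives could be lost this way, although that estimate is too thinly supported to use as a correction.

Ask the laboratory how it scored pieces. Unless they were reliably counted, have any retained slides reread at 100×, keeping your three boxes and adding two:

- Mite fragments are pieces bearing mouthparts, body pieces lacking them, or detached legs.
- Eggshell fragments are joined split halves, single boat-shaped halves, slivers or scraps. Get a second opinion on the last two, which mimic debris.

Divide slides with any accepted finding by slides reread, and compare this with the three-box result for the same slides.

If the slides are gone, report 45% as a lower bound on microscopic confirmation, noting that fragments were not recorded separately. Either way, label your cost as treatment without recorded confirmation. A scraping can miss an infestation entirely, so it cannot show that permethrin was unnecessary.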